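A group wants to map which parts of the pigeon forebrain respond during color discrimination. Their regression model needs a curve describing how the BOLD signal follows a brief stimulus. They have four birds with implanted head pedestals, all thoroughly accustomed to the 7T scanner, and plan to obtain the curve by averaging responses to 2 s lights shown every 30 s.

If a fraction p of trials finds the bird alert, then

average = p × alert response + (1 − p) × drowsy response.

Idle, habituated pigeons doze, so p falls and the curve presumably weakens, by an unknown amount. Rejecting trials sacrifices data, so raise p instead. With ethical approval, withhold water overnight, offer 0.2 ml during every light, and restore access afterward. Rigid fixation makes drinking motion negligible. Reward adds its own activity, so log jaw movements and fit the primary visual entopallium. The curve still represents light plus water.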